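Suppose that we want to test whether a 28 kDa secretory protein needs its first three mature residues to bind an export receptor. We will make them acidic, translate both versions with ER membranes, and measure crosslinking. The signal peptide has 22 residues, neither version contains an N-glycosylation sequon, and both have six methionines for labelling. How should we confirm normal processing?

One alteration is meant to remove one function, and where functions share parts it may remove two, inflating the importance of the first. Shuffling a simulated neural network's connections, for instance, erases learned wiring but probably destabilises activity too.

In secretory proteins, the second casualty can be a glycan. Acidic residues between the cleavage site and a nearby sequon can prevent glycosylation despite normal cleavage. Results vary between laboratories, so such mutants need matched standards and glycosidase digestion. But that requires a sequon, and this protein has no N-glycan to lose.

Use the ordinary cleavage assay. Treat samples with and without proteinase K, and run them beside each precursor translated without membranes. A protected band about 2.4 kDa below its precursor indicates import and cleavage. If both versions give one, proceed to crosslinking.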